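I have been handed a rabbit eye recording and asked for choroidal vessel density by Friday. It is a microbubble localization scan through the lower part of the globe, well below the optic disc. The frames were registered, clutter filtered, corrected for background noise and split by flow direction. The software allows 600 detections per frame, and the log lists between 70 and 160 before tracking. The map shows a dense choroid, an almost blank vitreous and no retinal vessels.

A missing faint layer beside a bright one makes me think about the detection cap. When frames fill their allowance, only the brightest candidates survive, and dim retinal bubbles probably lose out to choroidal signal and clutter. That can happen even with an allowance above the expected bubble count. It would call for an uncapped rerun, followed by better denoising before any measurement.

Here, though, the busiest frame has 160 detections against an allowance of 600. Those counts precede tracking, so they are the ones the cap acts on. It has discarded nothing, and removing it would return the same map. The nearly blank vitreous also gives me no reason to rebuild the denoising. I can use the existing reconstruction and follow my normal routine.

1. I will confirm that the exported tracks last at least 10 consecutive frames, since brief chance links would inflate density.
2. I will outline the choroid using the anatomical image and save that outline with the results.
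3. I will render the tracks on our usual grid and mark every pixel crossed by a track as vessel.
4. I will divide the number of vessel pixels inside the outline by the total number of pixels inside it.
5. I will report that fraction with the grid size, recording duration and filter settings, because each affects how much of the bed is filled in.

As for the retina, its vessels in the rabbit occupy only a horizontal band at the level of the disc. A plane well below that band would be expected to miss them, so the ordinary anatomical reading fits. I will note that retinal vessels were not reconstructed in this plane with these settings. If anyone wants them measured, we will need a scan through the band. The choroidal figure can go out as planned.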